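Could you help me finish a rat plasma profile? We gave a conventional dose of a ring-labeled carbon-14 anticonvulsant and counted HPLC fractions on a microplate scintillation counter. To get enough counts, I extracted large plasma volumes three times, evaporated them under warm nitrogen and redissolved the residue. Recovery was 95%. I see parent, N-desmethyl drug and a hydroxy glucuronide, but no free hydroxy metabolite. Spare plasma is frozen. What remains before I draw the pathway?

Your peaks arise from whatever labeled molecules remain after extraction and warm evaporation, regardless of which detector counts them. If the hydroxy metabolite is an N-hydroxymethyl compound, it may have become N-desmethyl drug along the way, leaving recovery unchanged. The glucuronide is a reason to look for it, though its precursor need not circulate.

First, take spare plasma from each profiled time, precipitate it once on ice and analyze the supernatant immediately by high-resolution LC-MS. Do not concentrate it. This is the decisive step, because your existing extract may already have lost the compound.

Second, run that extract in the same batch. Search both for all candidates, including shifts of +15.995 and −14.016 Da from parent, check retention and product ions, and compare metabolite-to-parent ratios.

Third, add microsomal incubate to blank rat plasma and apply both preparations. Direct evidence for such conversion is sparse, and this tests it for your drug.

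If only fresh plasma contains the metabolite, draw it as circulating but unquantified, and footnote the desmethyl value as possibly combining both.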